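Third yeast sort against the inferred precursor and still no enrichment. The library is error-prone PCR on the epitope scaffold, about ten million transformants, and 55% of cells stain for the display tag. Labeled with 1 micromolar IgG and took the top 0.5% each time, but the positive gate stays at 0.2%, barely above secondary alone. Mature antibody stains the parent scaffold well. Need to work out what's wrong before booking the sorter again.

My best bet is that the precursor binds too weakly for any single error-prone variant to reach detection. Display is fine, and mature staining argues that the parent folds, but you may need several mutations together.

First rule out a bad precursor prep by checking its sequence, SEC profile and recognition by your secondary on capture beads. Then use an analyzer to stain the parent, unsorted library and round three with precursor multimerized on fluorescent streptavidin, at about 0.5 to 1 micromolar antibody. Wash quickly and cold, and include an irrelevant IgG complex.

If a specific, display-dependent population appears, you were losing weak binders during washing. Do two magnetic selections with precursor-coated beads, starting from at least 100 million cells of the original library and depleting on irrelevant IgG beads first. Then sort, initially taking the top 2 to 5%.

If nothing appears, try the beads once, since they're more sensitive, but start making stepping stones: mature heavy with precursor light, the reciprocal, and a few partial revertants. Select with the most reverted one that still binds, rediversify the winners and step toward the precursor.

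Should that stall, build a combinatorial library at scaffold positions contacting the reverted residues, since error-prone PCR misses most substitutions. Book the sorter once a pool stains above the control.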